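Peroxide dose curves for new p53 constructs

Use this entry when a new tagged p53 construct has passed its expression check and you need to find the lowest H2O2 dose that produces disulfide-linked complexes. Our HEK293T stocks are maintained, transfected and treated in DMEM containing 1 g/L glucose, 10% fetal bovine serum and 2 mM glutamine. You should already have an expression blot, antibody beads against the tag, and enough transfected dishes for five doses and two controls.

1. Keep the usual medium. Peroxide-induced p53 complexes can be missed when cells have been grown in 4.5 g/L glucose, even if they are exposed in buffer. Ours already grow and receive treatment at 1 g/L, so no adaptation or extra medium comparison is needed.
2. Add freshly diluted H2O2 to five dishes and harvest at about 15 minutes, because the complexes can be short-lived.
3. Leave one dish untreated to establish background. Give another 200 µM diamide to show that complexes can be recovered.
4. Incubate with 100 mM N-ethylmaleimide in PBS for five minutes at 37°C, then lyse in buffer containing 100 mM iodoacetamide. This prevents free thiols from forming or rearranging disulfides during handling.
5. Immunoprecipitate through the tag, since the oxidized share may be small.
6. Run each eluate with and without reductant. Disulfide-linked species should return to monomer when reduced.
7. Select the lowest dose that reproducibly gives reducible bands above background. Record the medium with it, so that others can repeat the conditions.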